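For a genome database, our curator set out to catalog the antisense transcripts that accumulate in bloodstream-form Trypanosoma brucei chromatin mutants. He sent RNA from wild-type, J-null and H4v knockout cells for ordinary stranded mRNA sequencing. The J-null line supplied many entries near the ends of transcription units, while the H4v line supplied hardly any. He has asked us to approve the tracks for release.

The catalog is incomplete, because ordinary mRNA sequencing selects poly(A) RNA. That exposes local J-dependent peaks but largely misses the unit-wide antisense increase after H4v loss. He should also make stranded, random-primed, rRNA-depleted libraries from the same samples, normalize per million mapped reads, and compare mutants with wild type within each preparation.

He must keep the existing tracks too. Depletion captures around 10 to 100 times more background antisense, which is probably why the J peaks vanish there. Both sets should be released, each labeled by RNA fraction.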